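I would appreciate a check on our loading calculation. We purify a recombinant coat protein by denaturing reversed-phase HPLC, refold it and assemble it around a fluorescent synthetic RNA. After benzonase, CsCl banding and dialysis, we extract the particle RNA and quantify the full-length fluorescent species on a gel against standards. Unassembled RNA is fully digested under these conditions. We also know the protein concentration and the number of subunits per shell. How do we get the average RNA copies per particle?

A rushed calculation can credit shells with cellular RNA that merely accompanied them through a gradient. That happens when particles are banded from lysates, and it calls for an identically processed fraction from capsid-free cells. Here, denaturing purification dismantles cellular complexes before assembly, and your assay detects only the labeled RNA added afterward.

Use the ordinary calculation. Divide moles of coat protein by subunits per shell to obtain moles of particles. Then divide moles of protected RNA, corrected for extraction recovery, by that figure. Report the mean and spread across independent assemblies.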